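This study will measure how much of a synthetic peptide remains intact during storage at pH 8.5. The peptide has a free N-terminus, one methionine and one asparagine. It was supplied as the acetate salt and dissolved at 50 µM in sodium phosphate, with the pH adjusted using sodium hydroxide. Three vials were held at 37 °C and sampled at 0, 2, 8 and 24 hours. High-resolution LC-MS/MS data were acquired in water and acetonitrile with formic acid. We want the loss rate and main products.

When peptides meet trimethylamine, triethylamine or tripropylamine, aldehydes in the reagent can add 12, 26 or 40 Da to their N-termini and mimic degradation. Here the base was sodium hydroxide, and neither the buffer nor the mobile phase contains a trialkylamine. That source of adducts is absent, so a standard stability analysis is appropriate, with no scavenger treatment or added adduct search.

1. Check the runs. Confirm mass accuracy and stable retention times, inspect blanks for carryover, and use a dilution series to verify that the signal lies within the linear range.

2. Identify the intact peptide in the starting samples by accurate mass and fragmentation. Record impurities already present so that they are not attributed to storage.

3. Integrate the intact peptide in every run, using the same charge states and mass tolerance throughout.

4. Search for the usual products. These include methionine oxidation at +15.995 Da, asparagine deamidation at +0.984 Da and backbone cleavage. Distinguish deamidation from the parent's first carbon isotope peak, at +1.003 Da, by retention time and accurate mass.

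5. Locate each modification using its b and y ions. Report any unexplained peak by mass and retention time without forcing an assignment.

6. Calculate the fraction remaining in each vial by dividing its intact peak area at each time by its starting area.

7. Plot the natural logarithm of that fraction against time. If the plot is linear, take the negative slope as the rate constant k and calculate the half-life as 0.693/k. If little peptide is lost, report the fraction remaining at 24 hours instead of extrapolating.

8. Report the mean and spread across vials. Check whether products rise as the parent falls, allowing for differences in ionization. Loss without corresponding products should prompt a check for adsorption or precipitation.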